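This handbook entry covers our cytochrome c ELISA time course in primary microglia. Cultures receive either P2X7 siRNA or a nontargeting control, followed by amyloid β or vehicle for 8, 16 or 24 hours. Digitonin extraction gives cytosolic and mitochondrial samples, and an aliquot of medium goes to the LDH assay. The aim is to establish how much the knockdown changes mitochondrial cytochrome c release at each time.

Base the comparison on mitochondrial loss. Microglia appear to load released cytochrome c into microvesicles in a P2X7-dependent way, so control cells may clear their cytosol faster. A cytosolic reading, even as a share of the cellular total, can then hide or invert the knockdown's effect.

1. Keep the medium from every well, whatever its LDH value, because intact cells shed vesicles.
2. Centrifuge it at 800 × g for 10 minutes at 4°C. Add the pellet to the adherent harvest so that detached cells are represented.
3. Centrifuge the supernatant at 10,000 × g, initially for 30 minutes. Lyse this vesicle pellet (V) in an ELISA-compatible detergent so that antibodies can reach its cargo.
4. Count the cells and separate cytosol (C) from mitochondria (M). Titrate digitonin for each group, because an excess releases cytochrome c by itself.
5. Assay cytochrome c in M, C and V at known cell equivalents. Total vesicle protein is no substitute, since equal amounts of vesicles can carry different loads.
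6. Divide M by a treatment-insensitive marker, such as COX IV, to obtain m. This corrects for mitochondrial recovery.
7. Calculate L = 100 × (1 − m_amyloid/m_vehicle), matching siRNA and time so that each group has its own baseline.
8. Report L(control) − L(knockdown) in percentage points, with a confidence interval across independent preparations. Display C and V to show where the protein went.
9. Check whether gains in C and V cover the loss, because degradation or reduced synthesis also lowers M. If they do, the change in (C + V)/(M + C + V) should rank the groups as L does. Otherwise, assay the leftover medium and call L net depletion.
10. Blot V for cytochrome c and mitochondrial markers, adding 1 µg of carbonic anhydrase as a loading standard. The evidence for export is only semiquantitative, and this pellet can contain mitochondria or apoptotic bodies.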